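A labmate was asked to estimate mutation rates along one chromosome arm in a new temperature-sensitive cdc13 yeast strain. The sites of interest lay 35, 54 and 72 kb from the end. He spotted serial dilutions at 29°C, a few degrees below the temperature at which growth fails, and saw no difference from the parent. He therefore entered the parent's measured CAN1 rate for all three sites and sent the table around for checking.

All three entries may be too low. Spot tests show how most cells fare, whereas mutations can come mainly from rare survivors of very long resection. If a fraction p of surviving divisions exposes a site as single-stranded DNA that is h times as mutable, its rate rises by a factor of 1 + p(h − 1). A large h makes even a tiny p matter.

Better provisional multipliers are about seven, four and two, in order of distance, falling to one around 90 kb. They derive from only one allele on one arm, so the final table needs measurements.

He should look for Ddc1 foci at 29°C, remove native CAN1, and insert it separately at each site and at 120 kb, in both mutant and parent. From stocks kept at 23°C, he should grow twelve cultures per strain at 29°C, with extra for the 72 kb site, and select at 23°C. Mutant frequency f and final cell count N give the rate through μ = f/ln(Nμ). The table should list medians with 95% confidence intervals. Any excess due to exposed single strands should vanish when REV3 is deleted.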